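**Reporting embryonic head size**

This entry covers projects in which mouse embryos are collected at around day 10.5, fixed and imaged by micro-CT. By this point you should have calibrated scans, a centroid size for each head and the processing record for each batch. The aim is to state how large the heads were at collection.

1. Divide centroid sizes from Bouin's-fixed heads by 0.735. They can lose 26–27% linearly, so a 10–20% allowance is too small.
2. Give formaldehyde–glutaraldehyde batches their own divisor, because they shrink only about 2–8%. Use roughly 0.92 for 5% glutaraldehyde and 0.97 for 1%.
3. Compare shape with fresh photographs, since even full-sized heads can deform when scanned in air.
4. Confirm your divisor as processed mean size over fresh mean size in the same embryos, because evidence is limited and differs between laboratories.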